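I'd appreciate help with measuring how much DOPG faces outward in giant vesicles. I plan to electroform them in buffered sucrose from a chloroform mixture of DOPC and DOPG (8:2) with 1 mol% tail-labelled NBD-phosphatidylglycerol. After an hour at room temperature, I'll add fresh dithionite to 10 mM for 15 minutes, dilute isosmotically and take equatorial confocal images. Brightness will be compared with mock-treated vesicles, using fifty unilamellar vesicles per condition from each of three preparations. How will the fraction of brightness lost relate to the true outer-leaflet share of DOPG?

I start from what dithionite does: it destroys the fluorescence of NBD it can reach, so with an intact membrane the brightness lost measures the probe's outer-leaflet share. I then need that share to represent DOPG.

Could the probe create asymmetry or sort differently? It is mixed with the other lipids in chloroform, so it isn't being inserted from one side. At 1 mol% against roughly 20 mol% DOPG, it supplies only about a twentieth of the charged lipid, too little to rearrange the rest much. Its NBD-bearing chain does loop towards the interface and alter its packing, but giant vesicles are practically flat at the molecular scale, leaving little curvature to sort it. It also shares DOPG's headgroup and charge, so any electrostatic bias during electroformation should act similarly on both. I can't see a strong reason for them to diverge.

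I also wonder whether the inner leaflet stays protected. Dithionite does slowly cross fluid bilayers, and leakage would inflate the apparent outer share. However, it is anionic, this membrane is negatively charged, and dilution slows the reaction after a short exposure. PG flip-flop generally takes hours or longer, so little should cross during treatment. I'd expect a modest error, provided the dithionite addition is buffered and osmotically matched and imaging is prompt. A brief time course should show a fast drop followed by a near-plateau, and any fully dark, ruptured vesicles should be tallied separately.

So I expect the fraction lost, one minus the background-corrected ratio of treated to mock brightness, to approximately equal the outer-leaflet share of DOPG at the time of treatment. A symmetric membrane should lose about half. Electroformation need not distribute charged lipids equally, so I would read a reproducible plateau at, say, 65% loss as roughly 65% of the DOPG facing outward.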